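A band fades on a blot of the enzyme PTEN after S-nitrosocysteine treatment, and no matching band appears. The protein has been oxidised into a form that the antibody barely sees, probably through masking of its binding site. With a selective detector, conversion can look like a change in quantity.

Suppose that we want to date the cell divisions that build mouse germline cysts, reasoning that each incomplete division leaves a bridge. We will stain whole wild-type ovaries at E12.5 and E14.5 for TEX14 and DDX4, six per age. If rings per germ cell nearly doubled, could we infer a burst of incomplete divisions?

This count also depends on one antibody while its target changes state, so objects can enter the tally just by becoming recognisable. Bridges correspond to PTEN, but travel the other way, from hidden to visible. The apparent burst could therefore consist of bridges that already existed.

TEX14 gathers on bridges after they form, labelling about half at E12.5 and about 90% at E14.5. That alone gives nearly twice the count, so the inference would be unsupported. Add RacGAP, which detects the early bridges, and count its rings between germ cells with TEX14 concealed. Expect roughly one per two germ cells at both ages, although divisions continue: they add cells as well as bridges, and cysts also fragment, so date the divisions by sparse lineage labelling instead of this ratio. Then record the proportion with partial or complete TEX14, and report that as maturation.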